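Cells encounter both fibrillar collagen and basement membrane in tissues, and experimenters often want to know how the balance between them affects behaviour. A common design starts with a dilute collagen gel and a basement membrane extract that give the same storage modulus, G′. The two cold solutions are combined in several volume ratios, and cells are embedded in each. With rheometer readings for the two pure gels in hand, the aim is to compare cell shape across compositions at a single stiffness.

Equally stiff ingredients can make a softer mixture. Blending lowers the concentration of both networks, and each loses stiffness faster than it loses protein. Together with lost fibril connections, this outweighs any reinforcement from pore filling. Expect little change at about 25% extract, followed by a dip below both pure gels at 50–75%.

Estimate the effect of dilution alone as G′(f) = Gc(1−f)^a + Ge·f^b, where f is the extract fraction and Gc and Ge are the pure moduli. The exponents are the log-log slopes of each component's dilution series. Provisional values of two predict half the original stiffness for an equal mixture. This guide is unvalidated and can overstate softening at 25%.

The pattern rests on limited evidence and may shift with the materials, so measure every blend in triplicate from one extract lot. Polymerise on the rheometer at 37 °C for 30 minutes, then test at 1 Hz and 1% strain. Readings above the estimate suggest reinforcement, and lower ones suggest interference. In any softened blend, effects of composition on cells are confounded with mechanics.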